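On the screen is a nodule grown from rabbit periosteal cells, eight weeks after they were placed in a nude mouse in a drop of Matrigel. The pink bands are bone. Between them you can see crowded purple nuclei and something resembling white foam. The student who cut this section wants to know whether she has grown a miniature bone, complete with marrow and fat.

Most of you would say yes. But what have you actually seen in that foam? You have seen holes. A fat cell leaves a hole when its lipid is extracted, and unresorbed gel can look just as blank. Potentially, none of this is fat.

So she needs two positive signs. One is a ring of perilipin, the protein coating an adipocyte's droplet, which she can seek in this very block. The other is lipid, shown by Oil Red O. That takes frozen tissue, so remember to set some aside on harvest day. A fat pad, treated the same way, tells her that both stains worked. If the foam shows both signs, she has adipocytes, as some ossicles do. If it shows neither, she probably has leftover Matrigel, although that conclusion rests on exclusion.

Now question the purple areas just as hard, because inflammatory cells also crowd into implants. Put a femur section beside this one. Can she find megakaryocytes, red and white cell precursors, and blood-filled sinusoids? With those, plus progenitor markers, she may say "marrow-like."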